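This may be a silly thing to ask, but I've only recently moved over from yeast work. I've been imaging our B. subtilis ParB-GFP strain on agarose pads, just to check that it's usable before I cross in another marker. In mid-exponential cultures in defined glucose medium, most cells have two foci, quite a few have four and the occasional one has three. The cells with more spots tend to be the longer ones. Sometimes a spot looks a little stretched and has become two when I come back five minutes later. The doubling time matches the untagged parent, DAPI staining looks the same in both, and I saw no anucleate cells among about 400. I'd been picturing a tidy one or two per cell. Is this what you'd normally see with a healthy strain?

Yes, that's just what a healthy strain should look like. ParB-GFP marks the parS sites clustered around the replication origin, so you're essentially counting origins. Unlike yeast, B. subtilis can start a new round of replication before it divides, and cells are often born with two origins already. Two to four foci is normal in glucose medium, with more in the longer, older cells.

The stretched spots that become two are sister origins separating. Threes turn up when one pair separates before the other, or when two spots are too close to resolve. Normal growth, normal DAPI staining and no anucleate cells in 400 are reassuring too, since a parB null typically gives around 1 to 2% anucleate cells.

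I'd go ahead with the cross. Freeze a stock first, and keep today's images and exposure settings for comparison with the double-labelled strain. When you count foci, a membrane dye such as FM4-64 helps, because B. subtilis forms chains and one long cell with four spots can really be two cells with a septum between them. If you'd like something closer to one or two foci per cell, slow the growth with a poorer carbon source such as succinate.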